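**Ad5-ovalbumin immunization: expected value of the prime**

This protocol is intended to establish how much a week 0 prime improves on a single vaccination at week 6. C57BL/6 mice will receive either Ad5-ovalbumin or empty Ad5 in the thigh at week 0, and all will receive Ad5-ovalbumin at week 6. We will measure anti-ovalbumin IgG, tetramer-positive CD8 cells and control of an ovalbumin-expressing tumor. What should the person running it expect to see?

Expect a gap that overstates the value of priming. Mice given empty Ad5 beforehand usually mount weaker IgG and CD8 responses than mice vaccinated once, and sometimes mount none. Amend the protocol as follows.

1. **Add mice given buffer at week 0 and vaccine at week 6.** Only these show what a single vaccination achieves, so they are the primary comparator.
2. **Add mice given buffer on both dates.** Tumor protection needs an unvaccinated baseline.
3. **Retain the empty-vector mice.** Results are not uniform across labs, and antibodies to some antigens rise, so we need our own estimate of the vector's effect.
4. **Sample at week 8 and at the endpoint.** An early difference may not persist.
5. **Subtract buffer-first from empty-first values for IgG, CD8 cells and protection separately.** These outcomes need not move together. Use confidence intervals and two-sided tests, because either direction is possible.
6. **Report twice-vaccinated minus buffer-first as the value of the prime.** This includes the effects of both its vector and its antigen, so use it to set the schedule.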